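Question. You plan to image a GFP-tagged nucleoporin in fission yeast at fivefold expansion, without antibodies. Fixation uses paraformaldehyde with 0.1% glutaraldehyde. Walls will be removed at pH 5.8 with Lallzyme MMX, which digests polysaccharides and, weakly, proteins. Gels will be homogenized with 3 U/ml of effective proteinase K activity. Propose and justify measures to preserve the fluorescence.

Model answer. Two treatments share an activity, although only one is chosen for it, and that one is used sparingly. A specimen responds to their sum, so what looks like contamination in the first may be what makes the second sufficient.

Here Lallzyme's protease appears to begin the homogenization that proteinase K completes. Blocking it with PMSF would seem to protect GFP, but leaves cells unexpanded, misshapen or only two to three times larger. Distances between pores, divided by the intended factor of five, would come out too short.

The protease should therefore stay uninhibited, and GFP should be protected in two other ways. Omit permeabilization before the wall digestion (100 mg/ml Lallzyme, two hours, 30°C), because Triton costs signal itself and possibly lets the enzyme reach the tag. Then include 0.05% fresh glutathione during gelation to mop up radicals, and no more, as excess softens the gel. Verify fivefold enlargement of both cell width and nucleus.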